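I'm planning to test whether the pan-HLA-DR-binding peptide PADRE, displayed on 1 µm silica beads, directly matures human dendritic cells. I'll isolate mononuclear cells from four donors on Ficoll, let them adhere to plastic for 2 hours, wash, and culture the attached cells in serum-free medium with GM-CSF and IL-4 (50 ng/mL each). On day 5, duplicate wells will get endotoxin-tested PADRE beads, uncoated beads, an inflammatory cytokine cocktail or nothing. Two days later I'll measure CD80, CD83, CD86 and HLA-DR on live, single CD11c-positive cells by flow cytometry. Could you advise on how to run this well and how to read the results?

Adherence leaves some lymphocytes behind, so PADRE-responsive T cells could mature your dendritic cells through CD40 ligand and cytokines. As a rough estimate, a well of 200,000 cells might contain 10,000 to 20,000 CD4 T cells. In unprimed donors, at one responder per 10,000 to 100,000, that is zero to two cells. Broad HLA binding does not mean broad T-cell recognition, and 48 hours allows little expansion, so a population-wide shift by this route is unlikely. A CD3 stain will document the carryover.

Bead dose deserves more attention. These beads settle at roughly 2 mm per hour, so nearly the whole dose reaches the cells within hours, and heavy silica uptake can activate or kill them. Your uncoated beads and viability stain address this. Try roughly 5, 15 and 50 beads per cell, matched between arms, and record live-cell recovery.

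The design is sound to run. Compare PADRE beads with uncoated beads within each donor, using CD83 positivity and the median intensities of the other markers. A consistent rise with preserved viability supports direct maturation by the PADRE coating, although claiming sequence specificity would need a control peptide. Equal rises point to the particles, while no rise despite a working cocktail means no detectable maturation at those doses.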